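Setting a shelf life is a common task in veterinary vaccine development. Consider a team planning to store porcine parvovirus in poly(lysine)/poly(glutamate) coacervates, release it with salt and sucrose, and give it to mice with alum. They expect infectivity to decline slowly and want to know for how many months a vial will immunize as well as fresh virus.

Most people would extrapolate the infectivity curve to a cutoff. Yet this preparation raises less IgG than free virus even unheated, so the desired equivalence can fail at month zero.

Establish that baseline first. At equal antigen and alum doses, compare geometric mean IgG titers for unheated coacervate material, free virus in buffer, and free virus in release solution. Polypeptides, droplets or the solution might cause the shortfall, and the last group tests the solution before any polymer redesign. Assign a shelf life only from antibody responses, once the starting response is acceptable.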